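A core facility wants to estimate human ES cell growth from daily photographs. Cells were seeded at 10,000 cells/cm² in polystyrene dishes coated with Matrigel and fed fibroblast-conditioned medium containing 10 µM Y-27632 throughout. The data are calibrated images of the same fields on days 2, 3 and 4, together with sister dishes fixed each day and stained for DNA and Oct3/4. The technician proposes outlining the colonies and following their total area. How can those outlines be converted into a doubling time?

Begin with what places a cell inside an outline. Human ES cells hold together through junctions supported by myosin II, which ROCK keeps active by inhibiting myosin phosphatase. As long as daughters stay together, colony area accounts for nearly the whole population.

That link breaks when sparse cells grow on untreated plastic in conditioned medium with continuous 10 µM Y-27632. They attach and multiply mostly separately, so colony outlines would omit much of the growth. These dishes, however, carry Matrigel. On that surface colonies persist at 10 µM, with junctions loosening at around 20 µM. The technician can use the ordinary calculation, which follows in five steps.

1. Let N(t) be the number of cells in the photographed fields and a be the mean area per cell. The summed colony area is A(t) = a × N(t). Summing also means that the merging of two colonies does not affect the result.

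2. During exponential growth with doubling time T, cell number follows N(t) = N(0) × 2^(t/T). This describes net growth, including any losses through death.

3. If a stays constant, substitution gives ln A(t) = ln A(0) + (ln 2/T) × t. Cell size therefore affects only the intercept.

4. Outline the colonies, sum their areas for each day and fit the natural logarithm of that sum against time in hours. With fitted slope b, the doubling time is T = ln 2/b. Fit each dish separately and summarise across independent cultures.

5. Check the constant-area assumption in the sister dishes by dividing colony area by nuclear count. If cells pack more tightly with time, divide each day's area by that day's value of a before fitting. The Oct3/4 stain shows whether the outlined cells still carry this pluripotency marker.

A doubling time of roughly 30 hours would be unsurprising. Provided the fields remain subconfluent, the facility can proceed with colony outlines as proposed.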